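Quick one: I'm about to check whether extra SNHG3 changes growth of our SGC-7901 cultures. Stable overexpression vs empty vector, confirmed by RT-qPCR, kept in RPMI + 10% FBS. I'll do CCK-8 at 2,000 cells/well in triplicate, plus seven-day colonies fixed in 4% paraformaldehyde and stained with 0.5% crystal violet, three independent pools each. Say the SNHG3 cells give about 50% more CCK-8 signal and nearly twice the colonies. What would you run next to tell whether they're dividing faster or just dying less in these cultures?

Each seeded cell can attach, divide, arrest or die, and both assays merge those fates. CCK-8 then converts the survivors' reducing activity into soluble formazan, so 50% more signal could partly reflect more metabolism per cell. Nearly twice the colonies makes that unlikely as the whole explanation, although colony counts omit cells that never attached and clones too small to score.

Dead cells take another route: they detach, fragment and leave with the medium or washes. This matters for the follow-up because, assuming a four-day assay, roughly 10% extra loss per day would explain the whole difference. So would shortening a 24-hour cycle to about 21 hours. A single stain of washed, adherent cells could miss either.

Serum and plastic might produce an effect that a tumour would not show, but the question concerns these cultures, so that does not alter the choice of experiment.

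The next run should be time-lapse imaging of all three pool pairs for 72 to 96 hours, at matched subconfluent density in the same medium, with a dead-cell dye present and no washing. Count attached cells at the start, then score divisions and deaths per cell-hour, including some wells at colony density. Support this with a short EdU pulse plus DNA content, and annexin V/PI on pooled floating and adherent cells. Shorter intervals between divisions mean faster cycling, while unchanged intervals with fewer deaths mean better survival. Both may contribute, and together the rates should account for the measured change in cell number.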